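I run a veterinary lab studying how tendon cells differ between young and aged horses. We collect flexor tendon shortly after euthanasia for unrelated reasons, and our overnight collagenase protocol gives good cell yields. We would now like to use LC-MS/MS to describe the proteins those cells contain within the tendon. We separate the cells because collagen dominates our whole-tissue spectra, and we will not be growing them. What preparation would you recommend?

Try fixing fresh tendon fragments in 0.1% paraformaldehyde for 2 hours at 4°C, then washing in PBS before digestion. Cells released alive can remodel their proteome, and neither speed nor translation blockers stop protein turnover. Cartilage treated this way still yields cells and about 7,000 quantifiable proteins, but tendon needs its own pilot. Divide tissue from several horses, fixing one portion before digestion and the other after. Adopt early fixation if cell recovery and protein coverage hold up while stress proteins such as HMOX1 are lower.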